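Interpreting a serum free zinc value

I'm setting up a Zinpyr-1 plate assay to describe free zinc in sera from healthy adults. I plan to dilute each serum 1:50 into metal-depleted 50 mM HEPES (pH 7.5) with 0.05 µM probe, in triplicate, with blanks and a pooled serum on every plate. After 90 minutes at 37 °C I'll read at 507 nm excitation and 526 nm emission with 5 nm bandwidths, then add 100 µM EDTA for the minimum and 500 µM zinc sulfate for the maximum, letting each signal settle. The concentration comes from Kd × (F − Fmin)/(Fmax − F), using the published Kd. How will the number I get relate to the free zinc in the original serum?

A spectral shift caused by serum proteins could reduce the signal in narrow wavelength bands. However, F, Fmin and Fmax come from the same well, with the same proteins present. Any constant change in the brightness of the free or zinc-bound probe therefore cancels, as does background fluorescence. Only a spectral change caused separately by the calibration additions would remain, and this is unlikely to be large.

Dilution also largely cancels, because albumin buffers zinc and the ratio of occupied to vacant sites is preserved. Each well contains roughly 200 nM exchangeable zinc and 12 µM albumin. The probe takes perhaps 10–20 nM, lowering free zinc by only about 5–10%.

The published Kd does not cancel, since it was measured without serum and under different conditions. Temperature, pH, ionic strength and protein binding could plausibly shift the scale a few-fold, but should do so similarly across healthy sera.

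The number should therefore be a reasonable estimate of free zinc in the original serum, probably a few tenths of a nanomolar, and must not be multiplied by 50. Comparisons between sera will be more precise than the absolute value, which should be reported with the Kd and assay conditions.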